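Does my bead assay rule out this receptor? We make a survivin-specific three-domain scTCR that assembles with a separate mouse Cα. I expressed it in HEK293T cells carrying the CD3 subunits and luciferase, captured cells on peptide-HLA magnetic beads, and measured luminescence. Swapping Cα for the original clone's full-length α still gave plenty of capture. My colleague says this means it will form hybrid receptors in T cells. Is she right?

Accepted answer: Your result cannot settle that. This format gets rescued by practically any α left without competitors, and your cells lacked both β and the separate Cα. Capture also doesn't show whose Vα is working, since the scTCR can borrow the α chain's constant domain and keep its own binding site.

Introduce a CDR3α point mutation that, with Cα, eliminates capture but preserves surface Vβ staining. Capture restored by intact parental α then reports Vα replacement.

Now for the deciding experiment. Test mutant plus parental α with full-length β, with Cα, and with both. Use an unrelated β of another Vβ family, because the parental β would rebuild the original receptor. Treat mutant plus Cα as background. Run the unmutated construct alongside, including several other human α chains, to see whether intended binding holds up.

Worry about restoration that exceeds replicate noise despite competition. The approach has had little validation, and beads may miss weak binding, so confirm by multimer staining in primary T cells. Passing does not demonstrate clinical safety.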